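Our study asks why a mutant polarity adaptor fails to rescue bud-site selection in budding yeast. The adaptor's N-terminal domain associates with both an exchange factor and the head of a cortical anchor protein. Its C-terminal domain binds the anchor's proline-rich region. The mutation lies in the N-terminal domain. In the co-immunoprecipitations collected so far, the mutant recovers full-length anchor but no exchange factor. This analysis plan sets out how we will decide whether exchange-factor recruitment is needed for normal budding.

The main analysis will test the two anchor contacts separately. The proline-rich region may be enough to bring down the whole anchor, so the existing blot could look normal even if the mutation had also destroyed binding to the head.

1. We will pair wild-type and mutant adaptor with full-length anchor, anchor lacking the proline-rich region, and anchor lacking the head. Each will be the strain's only anchor, so that native protein cannot bridge the interaction. The proline-rich deletion matters most, because it makes recovery depend on the mutated domain.
2. We will use the same adaptor construct and tag as in the rescue assay. A mutation that spares binding in an isolated domain may disrupt it in a longer protein.
3. We will compare recovery across independent cultures, with input blots and an untagged control. A deletion will count as informative only if wild-type adaptor recovers it clearly above background.
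4. We will disable the adaptor's C-terminal binding site and score budding. Successful rescue would show that this contact is dispensable, although it would not distinguish head binding from exchange-factor binding.
5. We will test adaptor truncations for both interactions and for rescue. A construct that rescues without binding the exchange factor would argue against a strict requirement for recruitment, at least for that construct.
6. We will score budding with wild-type adaptor and headless anchor, provided that this anchor is stable and still reaches the cortex, to ask whether the head is needed.

We will attribute the defect to lost exchange-factor binding only if the mutant retains each anchor contact individually. If head binding is also lost, we will state that either or both interactions may be required. If the deletions are uninformative, we will report only that rescue depends on the mutated residue. None of these pull-downs will be presented as evidence of affinity or direct contact.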